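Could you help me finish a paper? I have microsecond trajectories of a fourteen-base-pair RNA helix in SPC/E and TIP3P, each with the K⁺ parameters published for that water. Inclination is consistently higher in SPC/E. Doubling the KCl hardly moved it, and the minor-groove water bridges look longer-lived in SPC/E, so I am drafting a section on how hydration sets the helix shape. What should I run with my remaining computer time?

Spend it on SPC/E with the TIP3P ions, and TIP3P with the SPC/E ions. Your salt test doesn't clear potassium. Inclination plateaus once counterions offset roughly two-thirds of the RNA charge, yet still depends on their parameters. The SPC/E potassium makes more major-groove and phosphate contacts, which could explain most of your gap whatever the bridges are doing.

Reuse your original box size and ion numbers, run replicates, and measure inclination over the middle ten pairs. In each water, calculate how much inclination rises on going from TIP3P ions to SPC/E ions. Average the two rises to get the ion contribution. Whatever remains of your original gap belongs to water. If the rises differ by more than replicate noise, report an interaction.

Then histogram each cation's distance to its nearest RNA atom and count within the minima, around 3.5 and 6.3 Å. If contacts and inclination both travel with the ion file, rewrite that section around ions. I expect they will, but the precedent is slim, and these diagnostic runs are your check.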